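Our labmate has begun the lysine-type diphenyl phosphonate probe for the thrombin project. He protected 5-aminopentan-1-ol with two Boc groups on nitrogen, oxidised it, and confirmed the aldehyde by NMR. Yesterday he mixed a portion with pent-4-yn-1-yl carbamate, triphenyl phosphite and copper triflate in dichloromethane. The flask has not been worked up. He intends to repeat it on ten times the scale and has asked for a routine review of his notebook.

Doubly Boc-protected aminopentanal gives 5% or less in this condensation, however clean it starts, possibly because the Lewis acid removes a Boc and permits cyclisation. Scaling up will mostly waste material. He should substitute 5-azidopentanal, keeping his catalyst and solvent, which suit triphenyl phosphite, and adding no reductant. About 60–70% is likely, though limited precedent warrants a test batch. Polymer-supported triphenylphosphine in THF, with water, then frees the amine over about 72 hours. Small azides can explode, so he must use modest quantities behind a shield and never distil them.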